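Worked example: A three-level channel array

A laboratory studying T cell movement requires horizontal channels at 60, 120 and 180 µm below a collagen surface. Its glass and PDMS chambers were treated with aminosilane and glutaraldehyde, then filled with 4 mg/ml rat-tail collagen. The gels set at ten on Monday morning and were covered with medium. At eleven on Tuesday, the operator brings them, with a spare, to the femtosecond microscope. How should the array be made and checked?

Laser cavitation displaces collagen with a bubble, and the opening is useful only if it outlasts the gas. Channels close when they are written in gel that has just set, which is why about a day of hydrated ageing precedes writing. Here Monday's casting already provides that interval. The operator can proceed directly with the standard sequence.

1. **Set up the optics.** Begin with 800 nm light, a power of 1.2–1.4 W and a 40× water objective of 0.8 NA. Keep the samples wet throughout.

2. **Locate the threshold in the spare.** With the optics fixed, dose is proportional to power divided by scan speed, so halving the speed doubles it. Low doses leave tracks of about a micrometre or less, while cavitation gives lumens of roughly 8–10 µm. The transition may lie near 2 × 10⁵ J/cm², but it must be found on each instrument.

3. **Calibrate all three levels.** Horizontal channels become narrower with depth. Choose separate doses for 60, 120 and 180 µm, judging widths after the gas has left.

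4. **Select the width.** Start near 8 µm and tune for the T cells in use. Smaller openings hinder entry. Openings around 12 µm connect more reliably but admit several cells together.

5. **Write the array and let it clear.** Bubbles may vanish within a minute or remain for two hours.

6. **Measure the lumens.** Collect confocal reflectance cross-sections at every level, and adjust the dose for later chambers if a level is undersized.

7. **Confirm continuity, then seed.** Perfuse fluorescent beads of about 0.5 µm from end to end. This comes first because cells would obstruct the beads.

The chambers need no recasting or additional ageing, and writing can begin on Tuesday morning as planned.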